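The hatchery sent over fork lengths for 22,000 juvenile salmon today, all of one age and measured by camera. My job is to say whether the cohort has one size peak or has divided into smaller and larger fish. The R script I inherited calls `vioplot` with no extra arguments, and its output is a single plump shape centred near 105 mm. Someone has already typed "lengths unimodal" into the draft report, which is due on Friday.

What would that picture look like if there were two size classes? Possibly just the same. Default `vioplot` can blur equal classes some two and a half within-class standard deviations apart into one shape, probably through oversmoothing. Thousands of fish are no protection, and I cannot assume the package uses the bandwidth I learned from a book. The draft wording has to wait.

I need `diptest::dip.test(fork_length)`, after checking that the camera has not rounded coarsely. A small p-value argues against one mode regardless of the violin. I also want `DataVisualizations::MDplot` next to a fine histogram, trusting a shared valley more than any tiny ripple. A Gaussian overlay based on the median and IQR/1.349 will help me spot shoulders, which would be suggestive only.

To interpret a negative result, I will generate cohorts of 22,000 with one class, or two classes 2 to 3 standard deviations apart, and test about 100 per setting. Unequal classes will probably need more separation. Only then would I write "no evidence of multimodality", naming the functions and the gap I could have caught.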